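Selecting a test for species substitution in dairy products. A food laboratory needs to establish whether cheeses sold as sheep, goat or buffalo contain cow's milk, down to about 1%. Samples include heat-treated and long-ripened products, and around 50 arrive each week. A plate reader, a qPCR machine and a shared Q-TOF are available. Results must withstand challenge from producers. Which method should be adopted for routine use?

Adopt targeted LC-MS/MS of species-specific casein peptides on the Q-TOF. These tolerate heating, and 50 samples need roughly two instrument days weekly.

Digest with trypsin and require at least two bovine markers, confirmed by retention time and fragment ratios against labelled standards. Choose markers that survive ripening and are absent from buffalo. Validate with heated and aged cheeses containing 0, 0.5, 1 and 5% cow's milk, and seek ISO 17025 accreditation.

Retain sealed portions for disputes, using the EU reference method, isoelectric focusing of gamma-caseins, where legally required.

If instrument time is scarce, screen by qPCR and confirm positives by MS. DNA content varies with somatic cell count and processing, so qPCR quantifies poorly, while ELISA can under-read heated or ripened products.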